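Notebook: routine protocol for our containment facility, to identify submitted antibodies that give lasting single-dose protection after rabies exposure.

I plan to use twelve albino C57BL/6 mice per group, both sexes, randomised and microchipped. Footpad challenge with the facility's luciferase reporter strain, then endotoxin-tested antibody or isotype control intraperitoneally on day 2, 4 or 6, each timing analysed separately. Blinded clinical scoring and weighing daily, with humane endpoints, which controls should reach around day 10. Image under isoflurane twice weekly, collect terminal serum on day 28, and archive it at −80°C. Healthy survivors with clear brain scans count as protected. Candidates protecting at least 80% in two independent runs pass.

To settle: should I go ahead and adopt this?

A clear brain scan means that too few photons escaped the skull to be detected. That depends on the amount of virus, retention of the reporter and delivery of substrate. Albino coats help, and sick controls should show that advanced infection is visible, but neither establishes that a small focus in the spinal cord or dorsal root ganglia would be seen.

So I ask what an antibody that merely delayed rabies would look like. Antibody with a half-life of roughly one to two weeks could still be restraining spread on day 28, only 22 to 26 days after dosing. The mouse could be healthy with a dark brain, then sicken as the antibody wanes, though findings on such relapse vary from lab to lab. Controls reaching their endpoints around day 10 tell me the pace of untreated disease, but partly suppressed rabies can incubate much longer. Killing the survivors on day 28 removes the chance to see relapse, and a second run would repeat the same blind spot. Archived serum cannot settle this, since neutralising activity may be leftover treatment and does not demonstrate clearance from neurons.

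Other concerns seem smaller. Endotoxin testing and isotype controls address nonspecific immune stimulation, and all groups receive isoflurane. Early dosing is an easier test than late dosing, but the timings are analysed separately. The reporter might attenuate the virus, although consistently lethal control infections would show an adequate challenge.

I would adopt the protocol only with two changes. First, make the day 28 bleed nonterminal and keep monitoring, with the same humane endpoints, to roughly day 90, or longer for antibodies with extended half-lives. Second, test survivors' brain, spinal cord and lumbar ganglia for viral RNA at the end, treating positives as unresolved. I cannot say how often relapse would occur, but I am fairly sure the present endpoint risks passing delay as lasting protection.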